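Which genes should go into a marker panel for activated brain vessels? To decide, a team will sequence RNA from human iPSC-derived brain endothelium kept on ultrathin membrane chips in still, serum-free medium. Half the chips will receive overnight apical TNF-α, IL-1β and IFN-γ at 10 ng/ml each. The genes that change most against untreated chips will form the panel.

The ranking reflects whichever cells remain, so an injurious dose can yield a panel of injury markers. These cultures activate, with some leak, at 10 pg/ml each. Most barriers fail at 25, and cells are lost at 50 to 100. Dose selection must therefore precede sequencing. Because those values come from one line, test 0, 1, 10, 25, 50 and 100 pg/ml alongside the planned dose, checking coverage, then permeability, then ICAM-1. Sequence at 10 pg/ml if that confirms activation, going lower if cells are lost or leak is unacceptable.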